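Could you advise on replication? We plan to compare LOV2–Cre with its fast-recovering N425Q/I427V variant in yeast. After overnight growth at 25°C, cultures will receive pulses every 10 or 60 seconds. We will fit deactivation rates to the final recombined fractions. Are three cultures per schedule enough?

That depends on whether your mutant differs in just the advertised way. Functions that share a structure often fail together, and one gets all the blame. ATG2A mutants meant to stop lipid transfer between membranes can also weaken the protein's hold on those membranes.

Your substitutions may loosen Cre's cage, although that mechanism is unproven. The fit would count overnight excision as a response to light, however many cultures agreed.

Recovery mutations can raise dark activity, and this pair does so in yeast LOV2–Cre. Experience elsewhere is mixed, so first run three lit and three unlit cultures of the parent and several candidates, including T418S. Discard leaky or unresponsive ones. Calculate induction as (light − dark)/(ceiling − dark), using measured maximum conversion as the ceiling. Then choose replication to resolve twofold rate differences, even where isolated domains differ tenfold.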